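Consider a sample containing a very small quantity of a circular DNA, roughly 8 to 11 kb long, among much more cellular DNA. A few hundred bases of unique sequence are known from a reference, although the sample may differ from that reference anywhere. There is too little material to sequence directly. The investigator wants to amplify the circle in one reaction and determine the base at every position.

Every PCR product consists of two oligo-derived ends and a template-derived interior. On a circle of length L, back-to-back outward primers give length L, leaving about 50 positions represented only by oligos. To read those positions, the product must travel more than one lap.

Place non-overlapping primers facing inward, with their 5′ ends a distance d apart. A strand starting at the forward primer reaches the end of the reverse site after d bases. A product continuing round the circle crosses the forward site and reaches that point again at L + d. It contains each site once terminally and once internally.

Competition would seem to leave only the short product. With PrimeSTAR GXL and d near 130 bp, however, both form, and the long one amplifies almost as efficiently as an outward-primed product. The mechanism is unknown, and other enzymes and spacings have not been compared, so include an outward control.

It follows that you should isolate the L + d band on 0.7% agarose, sequence it, discard terminal primer bases and collapse the overlap. Call each site from reads passing beyond its primer's 5′ end. Verify mixed calls there separately, since the short product might carry oligo sequence inward. Tandem repeats give the same geometry, so the band cannot prove circularity.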